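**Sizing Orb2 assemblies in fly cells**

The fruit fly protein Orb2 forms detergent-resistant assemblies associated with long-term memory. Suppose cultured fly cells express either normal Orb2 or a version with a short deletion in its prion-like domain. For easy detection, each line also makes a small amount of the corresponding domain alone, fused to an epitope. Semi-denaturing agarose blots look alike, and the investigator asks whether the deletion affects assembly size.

First compare lines that lack the tagged domain, using an Orb2 antibody and matched protein levels. A co-expressed fragment can enter assemblies and remove the very difference being sought. In yeast Sup35, this can happen even with a single matching copy under the native promoter. That precedent is limited to one deletion, so only the fragment-free comparison can settle the matter for Orb2. Where a tag is necessary, put it on the corresponding full-length protein, run tagged and untagged pairs together, and keep it only if they give about the same result.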